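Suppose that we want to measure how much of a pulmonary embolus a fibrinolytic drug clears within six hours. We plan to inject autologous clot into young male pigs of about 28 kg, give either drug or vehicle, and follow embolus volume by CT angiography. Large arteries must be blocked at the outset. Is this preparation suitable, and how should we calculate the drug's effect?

Start with what the scanner sees. An embolus has a volume D that the drug can attack and a volume U that it cannot. If a fraction f of the susceptible part disappears, the volume falls from D + U to (1 − f)D + U. Measured clearance is therefore:

(initial volume − final volume) ÷ initial volume = fD ÷ (D + U).

This approximates f when U is negligible, so the embolus should consist of material that can be lysed.

When the aim is lasting proximal obstruction with severe hypertension, persistence is desirable. Long silk suture alone provides that in young male Landrace × Large White pigs, whose arteries remain plugged four weeks after embolization. Here, however, the outcome is dissolution. Fibrinolysis cannot digest silk, so strands would add to U and could make an effective drug look weak.

Fresh autologous clot supplies the proper target, and the vehicle group accounts for the pig's own fibrinolysis. Keep the clot preparation, calculate clearance for each animal, and report the treated mean minus the vehicle mean.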